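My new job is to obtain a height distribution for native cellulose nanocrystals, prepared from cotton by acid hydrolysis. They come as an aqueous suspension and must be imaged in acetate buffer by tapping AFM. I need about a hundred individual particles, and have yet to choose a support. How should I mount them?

Graphite is our customary choice, though anything that grips a particle might also alter it or select among particles. Synthetic p-nitrophenyl cello-oligomers make me pause, since they look like rigid sheets on mica and soft circles on graphite, for reasons still uncertain.

That problem, however, concerns sheets assembled from very short chains. Mine are native crystals, with long chains running along each rod, and graphite is an established support for them.

I'll cleave fresh graphite, let the suspension adsorb, rinse off loose material and add buffer. Then I'll tap gently and measure isolated rods against the adjacent terrace, across several fields.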